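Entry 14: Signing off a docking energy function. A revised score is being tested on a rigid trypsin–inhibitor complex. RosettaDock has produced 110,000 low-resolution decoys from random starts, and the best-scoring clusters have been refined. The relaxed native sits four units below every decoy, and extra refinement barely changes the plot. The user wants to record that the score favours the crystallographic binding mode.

Recording a pass now could certify a faulty score. Deeper funnels may lie where no short search landed, and neither extra polishing nor comparing halves of the run can exclude them. Generate new competitors by replica exchange.

1. Choose three temperatures, from mostly bound to mostly unbound, aiming for 25% swap acceptance.
2. Penalise centre separation harmonically beyond R1 + R2 + 8 Å, where each R is a partner's largest centre-to-surface distance.
3. Run four independent low-resolution, rigid-body simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 in two.
4. Discard the hottest level and interchain scores above +10. Refine everything else, because low-resolution ranking is unreliable.
5. Refine the same monomers, superimposed on the crystal complex, 1,000 times identically. Plot interface energy against interface RMSD for both sets.

Pass provisionally only if replicas repeatedly bind and unbind, independent runs populate the same regions, and the native stays clearly lowest. A clearly deeper rival means failure. Otherwise, record the target as inconclusive.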